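Sparse labelling is meant to light up a few neurons so that their branches can be traced. A diluted driver gene turns on a fluorescent amplifier, but the dilution used in the hippocampus can leave cerebellar Purkinje cells unlit, probably because their switching threshold is higher.

Sedimentation assays have a comparable limit. A spin that pellets clusters of the alpha form of the enzyme CaMKII misses most beta clusters, which are probably smaller or lighter. In each method, a setting adequate for one target makes another look incapable.

Consider a worked case.

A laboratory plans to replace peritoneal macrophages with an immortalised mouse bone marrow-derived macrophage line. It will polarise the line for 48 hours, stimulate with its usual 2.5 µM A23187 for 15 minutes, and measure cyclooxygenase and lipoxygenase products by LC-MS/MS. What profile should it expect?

The target changes while the setting stays fixed, so a harder-to-trigger response may vanish into background. Peritoneal cells occupy the place of the hippocampus or alpha form, and the ionophore that of the dilution or spin. The profile may thus be sparse, and immortalisation wrongly blamed for lost pathways.

This prediction is tentative for a cell line. In primary polarised marrow-derived macrophages, however, A23187 can be weak, and sterile-filtered Staphylococcus aureus-conditioned medium can produce substantially more mediators. The mechanism is unproven and laboratories disagree. Unlike a faster spin, this remedy replaces the method of stimulation.

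Before judging the line, compare ionophore with ready-made conditioned medium at 1% v/v for 3 hours at 37 °C. Include matched vehicles, a cell-free blank and a viability check. If the medium induces clearly more products, adopt it for profiling.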